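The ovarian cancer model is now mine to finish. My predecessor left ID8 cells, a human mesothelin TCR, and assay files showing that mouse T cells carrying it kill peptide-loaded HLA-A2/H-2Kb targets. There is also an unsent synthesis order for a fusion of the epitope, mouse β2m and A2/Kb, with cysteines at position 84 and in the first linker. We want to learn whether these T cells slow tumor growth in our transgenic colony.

I should edit that order. Locking the peptide down sounds safe, yet this chimera with mouse β2m can be invisible to a functional TCR, with either the disulfide trap or Y84A.

I will specify human β2m, put tyrosine back at 84, drop the linker cysteine and change mature residue 74 from histidine to leucine. I cannot tell which edit is necessary, and the supporting evidence is limited, so I will adopt them together and test. Nothing gets implanted until our T cells kill the new ID8 line and spare its irrelevant-epitope counterpart.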